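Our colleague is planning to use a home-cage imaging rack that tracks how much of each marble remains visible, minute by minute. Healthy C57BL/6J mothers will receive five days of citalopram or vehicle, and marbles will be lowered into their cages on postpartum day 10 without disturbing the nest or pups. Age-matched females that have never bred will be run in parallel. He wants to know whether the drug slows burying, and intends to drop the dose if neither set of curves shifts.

This plan could lead him to discard a dose that works. A C57BL/6J mother with her pups buries about one marble in 20, and frequently none. The camera will trace nearly flat curves for the vehicle mothers, and finer time resolution cannot reveal much slowing of something that barely happens. Moving the family to a fresh cage would not help, because the suppression comes from the pups being there.

The parallel females provide no safety net. Citalopram at 5 mg/kg/day for five days reduces burying in separated mothers to around the level seen with pups, but has no detectable effect in females that have never bred, possibly through a difference in drug sensitivity during lactation. Both of his comparisons could thus come out empty.

He can keep the rack, since removing pups raises burying in the home cage too. We recommend these changes.

1. Check the new apparatus with five to eight untreated mothers with litters and about as many without. Proceed if the former bury zero to two marbles and the latter clearly more.
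2. Standardize litters to six and provide 5 cm of sawdust.
3. Inject citalopram at 5 mg/kg/day or vehicle intraperitoneally for five days, with the last injection 30 minutes before testing.
4. At that last injection, move the pups to a warm box in another room, using identical timing for both groups.
5. After 30 minutes, lower in 20 marbles and record for 20 minutes. Alongside the curves, count marbles at least two-thirds covered at the end, then return the pups.
6. Analyze mothers and unbred females each against their own vehicle controls, describing the mothers' outcome as burying during pup separation.

He should rewrite his stopping rule so that the dose is kept or dropped for mothers according to the separated mothers' result.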